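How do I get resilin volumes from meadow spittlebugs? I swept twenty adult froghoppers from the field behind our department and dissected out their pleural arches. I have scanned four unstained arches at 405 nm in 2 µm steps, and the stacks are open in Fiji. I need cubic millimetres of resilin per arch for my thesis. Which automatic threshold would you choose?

Chitinous cuticle fluoresces blue in stacks like yours, so no threshold will reliably isolate the resilin, and you would probably overcount it. Stain your remaining arches overnight with Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100). Scan at 488 nm, collecting 520–580 nm, with the offset set to hide an unstained arch's glow. Threshold that channel for your resilin volume. Keep 405 nm, collecting 410–465 nm, for the cuticle, which is whatever is blue but undyed. The dye is not resilin-specific, so check it against wide-field ultraviolet photographs taken beforehand.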